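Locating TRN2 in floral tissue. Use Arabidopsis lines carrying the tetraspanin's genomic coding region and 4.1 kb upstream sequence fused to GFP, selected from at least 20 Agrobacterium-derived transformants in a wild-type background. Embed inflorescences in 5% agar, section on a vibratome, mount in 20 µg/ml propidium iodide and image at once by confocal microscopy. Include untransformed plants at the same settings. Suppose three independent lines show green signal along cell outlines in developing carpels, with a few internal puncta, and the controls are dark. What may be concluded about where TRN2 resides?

The fluorescence reports the position of a fusion protein, and GFP is about as large as the tetraspanin carrying it. The tag could therefore disturb folding or trafficking. To change the conclusion, however, it would have to send a protein that normally resides elsewhere to the cell surface. Misfolded membrane proteins are usually retained in the endoplasmic reticulum, giving a network and perinuclear rings, or are sent for degradation, while cleaved GFP fills the cytoplasm and nucleus. Outlines with a few puncta fit neither pattern and are what a normally trafficked tetraspanin should produce. The upstream sequence and agreement among three lines also make gross overexpression or insertion effects unlikely. The tag could still impair activity, but that is a separate question from location.

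The outlines might alternatively come from wall autofluorescence, cutting damage or propidium iodide bleeding into the green channel. Untransformed tissue prepared and imaged in the same way would share those signals, and it is dark.

Confocal microscopy also cannot cleanly resolve the plasma membrane from the adjacent wall or a closely appressed tonoplast. A protein with four membrane spans is not a plausible free wall protein, though, and young carpel cells have dense cytoplasm and small vacuoles, so tonoplast labelling would appear as internal rings that depart from the propidium iodide outline.

The supported conclusion is that TRN2-GFP, expressed from its own upstream sequence, resides mainly at the plasma membrane of developing carpel cells, and that this is very likely the location of native TRN2. The puncta are consistent with a small secretory or endosomal pool, although their identity would require markers. Rescue of a trn2 mutant would be needed to claim that the fusion is functional, but the localization can be reported as it stands.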